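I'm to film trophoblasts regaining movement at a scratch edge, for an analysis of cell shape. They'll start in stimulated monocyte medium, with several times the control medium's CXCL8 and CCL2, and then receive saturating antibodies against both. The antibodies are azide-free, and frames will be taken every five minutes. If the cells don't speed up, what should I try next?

Preservative toxicity would be most people's first thought, but there's no azide here.

I'm more struck that I'd be switching off a signal when I want it turned down. Cells that work best at an intermediate level can stall from deprivation as well as overload, and more inhibitor won't cure deprivation.

My film might show cells passing from chemokine overload into shortage. Adding antibody or changing targets would throw away a recovery available at a smaller dose.

I'd go down first, because trophoblasts probably need their baseline CXCL8 and CCL2 to move, with only the excess holding them back. I'll compare single and combined antibodies at 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL in scratches, in stimulated and control media, beside matched isotypes. If controls slow without any rescue, I'll add lower and intermediate doses. For filming, I'll use the smallest dose that brings closure near normal and leaves controls unaffected.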